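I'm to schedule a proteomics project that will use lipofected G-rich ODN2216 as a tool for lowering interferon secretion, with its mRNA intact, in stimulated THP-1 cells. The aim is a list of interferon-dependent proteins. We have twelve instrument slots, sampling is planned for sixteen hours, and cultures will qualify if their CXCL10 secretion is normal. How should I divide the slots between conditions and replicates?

Before counting replicates, I notice that the quality check samples just one product of the process that makes everything we'll measure. If that process fails and the chosen product happens to be an exception, every damaged sample passes. Proteins lost through reduced synthesis would then enter my list as interferon-dependent, and more replicates would only make the wrong list more convincing.

CXCL10 is just such an exception. G-rich DNA can shut down translation across THP-1 cells, interferon included, while CXCL10 secretion hardly moves. I can't qualify cultures with it.

So the first booking is a translation pilot. I'll compare ODN2216 with an equal mass of its counterpart with terminal thymines, plus untreated cells, and record viability. At eight hours I'll add 100 µg/ml cycloheximide and run 10–50% sucrose gradients, using the absorbance trace for global translation and spike-normalised RT-qPCR of the fractions for IFNB1 and CXCL10. If polysomes are preserved, I can assign six slots to each oligonucleotide. If they are lost, I'll hold the slots and switch to blocking the interferon receptor, whatever the CXCL10 ELISA says.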